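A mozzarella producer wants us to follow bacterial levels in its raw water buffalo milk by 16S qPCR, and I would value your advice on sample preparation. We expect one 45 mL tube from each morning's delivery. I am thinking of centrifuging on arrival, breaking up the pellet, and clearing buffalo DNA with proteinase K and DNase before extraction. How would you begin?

Add 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE to each 45 mL of milk, and mix before you centrifuge. This ties up calcium and so disperses the casein micelles. Waiting to give the pellet a quick, small dose leaves 16S Ct almost two cycles later in host-depleted raw cow's milk. Buffalo milk is also rich in casein, so I would start from the same recipe, though the gain there is unconfirmed. Keep 5 mL aliquots of the EDTA and TE mixture ready, and use one for every delivery.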